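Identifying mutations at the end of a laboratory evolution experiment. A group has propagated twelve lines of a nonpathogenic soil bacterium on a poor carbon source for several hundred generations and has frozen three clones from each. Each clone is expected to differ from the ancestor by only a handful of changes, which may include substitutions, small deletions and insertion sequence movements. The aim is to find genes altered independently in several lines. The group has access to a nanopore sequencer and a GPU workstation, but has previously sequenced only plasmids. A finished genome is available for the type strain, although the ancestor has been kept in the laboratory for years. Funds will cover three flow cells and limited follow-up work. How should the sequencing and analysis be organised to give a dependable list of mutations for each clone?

Assemble the ancestor and compare every clone with that, because differences accumulated since the type strain would otherwise look like parallel evolution. Use the stock that actually founded the lines.

Run twelve clones plus the ancestor on each R10.4.1 flow cell with native barcoding, aiming for at least 50× to 60× per clone and a read N50 near 10 kb to span insertion sequences. For a 6 Mb genome, that needs about 5 Gb per run. Continue towards 100× if yield allows. Finish analysing the first run before starting the others, and use the same Dorado SUP model throughout.

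Assemble the pooled ancestral reads with Autocycler, or Flye for simplicity, polish with Medaka and annotate with Bakta. Map each clone with minimap2, then use Clair3 in haploid mode for small variants and Sniffles2 for insertions and larger deletions. Call substitutions with BCFtools too, because Clair3's `--haploid_precise` may silently drop real ones it mislabels as heterozygous. Pool both callers' sites and recount bases there in every clone. Assemble individual clones to resolve rearrangements, and check coverage for amplifications.

Process the three ancestral read sets identically, since their calls expose reference errors and systematic artefacts. Inspect every remaining candidate in IGV, expecting at least 80% support across both strands. Identical changes in every line probably predate the experiment.

Count genes and their promoters by independent lines affected, as sibling clones share history. Spend the follow-up money on Illumina reads for the ancestor and on PCR and Sanger checks of key mutations, especially homopolymer indels, which nanopore handles least reliably.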